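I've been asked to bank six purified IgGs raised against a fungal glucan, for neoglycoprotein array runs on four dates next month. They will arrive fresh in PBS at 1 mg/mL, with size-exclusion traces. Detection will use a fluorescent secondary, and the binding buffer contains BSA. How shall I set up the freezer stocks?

Whatever storage does to these molecules will be read as part of their character. I tend to picture damage as lost activity, but a mistreated protein may also stick to new things, probably because it clumps or loosens its fold. Each thaw could therefore add apparent cross-reactions, making a specific clone look broader by the fourth date.

Freezing IgG without a stabilizer can create such selective-looking signals while size exclusion stays normal, so I need protection from the first freeze. Trehalose at 0.2 M would serve, but might compete with a glucose-binding antibody. I'll use 1% BSA, since the assay already contains it. After measuring concentration and reserving an unfrozen reference, I'll add one volume of 10% BSA to nine of antibody and store single-use aliquots at −80 °C. On every date I'll assess quality from the artifact-prone spots, including an identically stored anti-protein control.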